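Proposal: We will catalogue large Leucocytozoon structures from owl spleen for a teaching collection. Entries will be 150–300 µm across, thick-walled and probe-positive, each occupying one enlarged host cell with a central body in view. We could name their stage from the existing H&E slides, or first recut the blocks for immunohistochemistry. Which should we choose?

Review: Naming big, walled objects from their appearance can sweep in imitations, much as bacterial clumps get scored as biofilm in virus-infected cultures. In bird tissue, ordinary meronts packed into a vessel can imitate a megalomeront, with the vessel wall taken for its capsule.

That confusion arises when size, wall and cytomeres are the only evidence. Your entries each lie within one cell and show its central body, the greatly enlarged host nucleus. This is the defining criterion for a Leucocytozoon megalomeront, and a vessel full of separate meronts doesn't meet it.

Use the existing slides, since recutting would spend tissue on a settled question. Catalogue the structures as megalomeronts, and photograph each through its central body.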